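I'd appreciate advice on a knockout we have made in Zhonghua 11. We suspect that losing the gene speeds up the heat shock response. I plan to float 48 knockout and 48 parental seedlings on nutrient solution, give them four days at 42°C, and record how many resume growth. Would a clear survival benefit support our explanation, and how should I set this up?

Most people would run one chamber and top up the solution to rule out drought. The shoots dehydrate anyway. Your parent line survives better in saturated air, and a water-conserving mutant's benefit is smaller there. Grow enough plants to heat both genotypes at 65% and 100% relative humidity, prolonging treatment if nearly all recover. Follow leaf relative water content for 36 hours as well. If the knockout holds more water and its benefit shrinks at saturation, include water retention in your explanation. If a benefit remains there, go on to measure heat shock protein induction.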